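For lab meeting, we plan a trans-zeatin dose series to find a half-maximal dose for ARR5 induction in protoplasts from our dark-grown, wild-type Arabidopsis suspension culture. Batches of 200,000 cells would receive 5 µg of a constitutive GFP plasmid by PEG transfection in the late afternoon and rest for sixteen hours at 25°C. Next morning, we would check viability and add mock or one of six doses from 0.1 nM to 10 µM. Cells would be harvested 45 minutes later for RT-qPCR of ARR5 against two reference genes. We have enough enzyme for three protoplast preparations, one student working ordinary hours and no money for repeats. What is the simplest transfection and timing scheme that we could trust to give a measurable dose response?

The readout is endogenous ARR5 transcript, and wild-type cells already carry the receptors and phosphorelay needed to induce it. The first issue is therefore whether transfection contributes anything.

GFP could report transfection efficiency, but no introduced gene is being tested. It could not usefully normalize the qPCR, which has two reference genes and samples transfected and untransfected cells alike. It might indicate cell health, but viability is checked separately. PEG treatment thus adds stress, cell loss and variation without a compensating benefit.

Without GFP to express, the overnight rest also needs justifying. Treating on the same day would avoid a possible decline in viability or responsiveness. However, it would crowd digestion, washing, dosing and harvest into one working day, and freshly isolated cells may still carry wound responses and hormones from the culture medium. Resting them should help with both, and the morning check will reveal serious deterioration.

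Growth in darkness is unlikely to prevent induction, because cytokinin perception does not require light. Nor is 45 minutes too early, since ARR5 is a primary response gene that rises within tens of minutes. Six doses from 0.1 nM to 10 µM give tenfold steps and should bracket a midpoint in the nanomolar range, although only coarsely.

The scheme to use is no transfection at all. Prepare protoplasts in the afternoon, rest them for sixteen hours at 25°C, check viability, then dose and harvest at 45 minutes, running the full series on each of the three preparations. A measurable response and an approximate half-maximal dose are likely, though this line's sensitivity is untested. As precautions, wash and rest the cells in cytokinin-free medium, since carryover could raise the baseline, and analyse the first preparation before spending enzyme on the other two.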